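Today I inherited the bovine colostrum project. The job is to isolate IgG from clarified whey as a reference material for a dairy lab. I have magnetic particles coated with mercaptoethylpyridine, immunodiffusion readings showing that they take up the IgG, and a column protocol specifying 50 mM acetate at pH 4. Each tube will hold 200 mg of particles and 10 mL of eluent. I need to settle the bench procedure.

That works out to 20 mg/mL, dense enough for the column buffer to strand most of my IgG. My instinct would be to acidify further, but acetate concentration is the more promising lever. I'll stay at pH 4 and mix for ten minutes in 0.5 M, hoping for roughly three quarters back while accepting more whey contaminants. Shrinking the volume would cost yield.

The effect isn't seen consistently across labs, and bovine IgG may differ. I'll therefore run 0.05–1 M side by side, check immunodiffusion and a gel, and keep the lowest strength that delivers enough.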